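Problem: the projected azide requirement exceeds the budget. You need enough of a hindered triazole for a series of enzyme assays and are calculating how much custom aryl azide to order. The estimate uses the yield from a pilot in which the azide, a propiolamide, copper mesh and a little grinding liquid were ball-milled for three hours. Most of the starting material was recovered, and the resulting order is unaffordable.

Remedy: redo the pilot before ordering, because its yield may inflate your requirement severalfold. Include 1.0 equiv sodium ascorbate, which can help even metallic copper, and allow 6–8 h, since hindered pairs react slowly. Track conversion at 3, 6 and 8 h by quantitative NMR, continuing until it levels off. The benefit is established only thinly, so include an ascorbate-free control. Then calculate moles of azide as 1.5 × target moles of triazole ÷ fractional isolated yield. Recheck that yield as you scale up gradually in a shielded jar.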